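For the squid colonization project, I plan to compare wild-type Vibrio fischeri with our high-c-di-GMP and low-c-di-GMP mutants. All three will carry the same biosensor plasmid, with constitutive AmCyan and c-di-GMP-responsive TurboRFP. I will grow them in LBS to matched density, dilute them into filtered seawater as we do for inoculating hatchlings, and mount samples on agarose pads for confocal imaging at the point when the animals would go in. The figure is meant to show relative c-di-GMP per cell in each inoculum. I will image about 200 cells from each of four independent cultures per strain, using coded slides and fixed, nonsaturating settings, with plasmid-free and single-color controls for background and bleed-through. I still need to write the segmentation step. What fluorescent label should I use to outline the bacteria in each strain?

Whatever draws the outline has to find cells equally well in all three strains. That excludes TurboRFP, because you would tend to miss dim cells in the low mutant and draw generous borders around bright ones in the high mutant. AmCyan is already there, fills the cytoplasm, and is the denominator you want for each cell anyway.

Would it survive the move into seawater? Expression may slow, but the protein made in LBS should persist for many hours, and the cells will hardly divide enough to dilute it or lose the plasmid. Differences in plasmid copy number should largely cancel in the red to cyan ratio, and your single-color controls cover bleed-through. The cells are only about a micron wide, so a small shift in the border changes the measured area appreciably, but that too mostly cancels when both channels share one mask.

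An added stain would buy you little. A red membrane dye could spill into TurboRFP, a DNA dye would mark the nucleoid, and a surface stain might respond to the extra polysaccharide made by the high mutant. Any additional cells it revealed without the plasmid would have no reading to contribute.

What worries me more is finding the cells at all. If your hatchling inoculum is the usual few thousand per milliliter, a 2 µL drop puts about ten bacteria on the whole pad. Spread over some 20 square millimeters, that is one cell in a couple of hundred high-power fields, and you want 200 per culture. You could be drawn toward conspicuous clumps, especially in the high mutant. Simply diluting less would carry over more LBS, which could change the very signal you want to measure.

So use AmCyan to outline all three strains, with one segmentation rule, and report background-corrected TurboRFP over AmCyan within each mask. I am confident about that choice. If your inoculum is as dilute as I expect, prepare a few hundred milliliters and gently collect the cells on a filter into a small volume of the same seawater just before mounting, keeping the handling brief and identical. Both proteins change slowly enough that a few minutes should barely affect the ratio.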